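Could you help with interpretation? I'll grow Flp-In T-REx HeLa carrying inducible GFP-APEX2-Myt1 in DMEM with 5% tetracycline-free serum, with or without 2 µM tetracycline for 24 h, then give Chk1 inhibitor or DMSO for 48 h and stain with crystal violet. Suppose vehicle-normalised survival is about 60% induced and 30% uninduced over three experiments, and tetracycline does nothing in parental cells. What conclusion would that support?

During the first day, an induced cell accumulates Myt1, increasing its capacity to phosphorylate and restrain Cdk1. When Chk1 inhibitor arrives, Cdc25 activity rises and replication becomes stressed. An uninduced cell is then liable to enter mitosis with unfinished DNA, die and detach. Extra Myt1 should delay that entry and give the cell more time. The parental control makes protection by tetracycline itself unlikely.

The induced cell might instead escape simply by cycling slowly. With roughly two doublings in 48 hours, uninduced vehicle wells grow fourfold, so 30% corresponds to 1.2 times the starting material. For that same amount to read as 60%, induced vehicle wells would have to grow only twofold. Such slowing is possible with Myt1, but would be conspicuous in the raw DMSO readings, and a mild delay would not suffice.

At staining, any cell still attached binds dye, including one that is enlarged, arrested or destined to die. This could inflate the apparent benefit, although two days gives most cycling HeLa cells time to encounter the drug in S phase and attempt mitosis. It mainly limits claims about lasting survival.

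The result supports the conclusion that inducing the Myt1 fusion reduces sensitivity to this Chk1 inhibitor, roughly doubling relative adherent biomass at this dose and time, provided the raw vehicle wells are similar and not overgrown. Restraint of Cdk1 is the likeliest mechanism. Colony formation after washout would establish durable protection, and a kinase-dead fusion would test the need for catalytic activity.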